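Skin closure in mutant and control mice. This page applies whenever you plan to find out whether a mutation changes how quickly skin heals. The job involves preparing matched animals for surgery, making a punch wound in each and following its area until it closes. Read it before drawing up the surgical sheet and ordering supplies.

1. Use general anaesthesia, substituting 0.9% saline for wound-site bupivacaine. The drug slows early closure in mice and can hide genotype differences despite equal dosing.
2. Arrange identical, veterinarian-approved pain relief, so that groups remain comparable.
3. Randomise additional wild types to bupivacaine or saline, because labs' results differ. Larger early wounds with the drug flag a masking risk, so keep it out.
4. Measure daily, blinded, dividing by starting area. Judge the gene on area under the curve for days 0–5 without bupivacaine, since closure day misses early delays.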